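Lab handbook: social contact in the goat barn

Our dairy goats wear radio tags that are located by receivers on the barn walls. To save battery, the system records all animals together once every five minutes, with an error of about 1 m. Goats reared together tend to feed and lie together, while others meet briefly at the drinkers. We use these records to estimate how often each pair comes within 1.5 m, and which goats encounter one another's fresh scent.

Most people would first smooth each goat's track, fill the gaps and replace the raw counts. This finds brief meetings, but it can erase more contacts between companions than it adds. Step 4 therefore matters most.

1. Fit a continuous-time movement model per goat and predict on a common one-minute grid. Measure displacements from the recorded positions, because shifts approaching 1.5 m can readily break a contact.

2. Weight pairs of positions by w = f(distance) × g(lag), with f equal to one within 1.5 m and zero beyond. Use only zero lag for direct contact. For scent, use g = exp(−lag/T), where T is its mean persistence. Keep both directions, since leaving scent differs from encountering it.

3. Collapse predictions into five-minute windows, counting direct contact once if any minute qualifies. Otherwise, extra time steps alone inflate the totals.

4. Compare raw and predicted daily rates pair by pair. Count new, missing, higher and lower links within and between rearing groups, and read off predicted distances at recorded contacts. Nothing in the separate fits keeps companions together, and displacements carry over from minute to minute, so whole windows can be lost. A barn-wide total can hide this.

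5. Use predictions to find rare links and where they occur. Publish raw rates alongside them wherever companions lose contacts, because neither version is ground truth. Modelling goats jointly might help, but treat that remedy as untested.

6. Rerun at 1 and 2 m and with other model fits to see which conclusions depend on those choices.

7. Thin rapidly sampled or simulated tracks to five minutes, then count missed and false contacts. Include goats moving together, because success with independent wanderers does not establish accuracy for companions, and the tolerable gap depends on the species.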